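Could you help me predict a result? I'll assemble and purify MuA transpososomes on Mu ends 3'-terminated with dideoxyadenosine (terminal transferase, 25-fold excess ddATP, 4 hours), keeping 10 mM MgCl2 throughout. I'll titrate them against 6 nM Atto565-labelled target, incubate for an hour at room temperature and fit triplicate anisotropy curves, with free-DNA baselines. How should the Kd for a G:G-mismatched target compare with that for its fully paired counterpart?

Your anisotropy signal reports slower tumbling of Atto565, so it cannot by itself distinguish target that is reversibly bound from target that is covalently joined. With magnesium present, and a mismatch being a favoured insertion site, joining could masquerade as tight binding. However, strand transfer uses the Mu end's 3'-hydroxyl as its nucleophile, and dideoxyadenosine removes it. Only ends that escaped blocking could react. Because transpososomes will exceed your 6 nM target over much of the titration, a few percent of fully active complexes could matter, but four hours with excess ddATP should leave few unblocked ends, and those lacking the correct terminal A should react poorly. Hydrolytic nicking is likely to be far too slow to dominate within an hour. A denaturing gel of the highest titration point would reveal either product.

The mismatch could also alter the dye's local mobility, but your free-DNA baselines and separately fitted plateaus handle that. It would mainly change the amplitude, so with no binding preference, the normalised curves would overlap.

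I expect the G:G target to have a clearly lower Kd, with its curve shifted to lower transpososome concentrations. MuA bends its target sharply, and a mismatch reduces the energy needed for that deformation. As a rough estimate, expect a difference of around tenfold or more, depending on sequence and salt. Use a quadratic binding fit if the Kd approaches 6 nM, and report the paired target's Kd as a lower bound if its curve does not approach saturation.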